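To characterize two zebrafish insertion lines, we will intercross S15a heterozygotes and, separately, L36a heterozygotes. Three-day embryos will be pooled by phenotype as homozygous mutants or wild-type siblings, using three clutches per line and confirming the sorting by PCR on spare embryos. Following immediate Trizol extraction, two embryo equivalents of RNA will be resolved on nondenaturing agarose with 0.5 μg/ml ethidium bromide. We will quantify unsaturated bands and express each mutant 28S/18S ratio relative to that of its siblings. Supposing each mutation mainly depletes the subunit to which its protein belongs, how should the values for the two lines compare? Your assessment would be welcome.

Let's start with what each band represents. S15a belongs to the small subunit, which contains 18S RNA, and L36a belongs to the large subunit, which contains 28S. RNA that fails to assemble is degraded, so each band tracks its subunit.

Could smaller mutants mislead us when we load per embryo? Fewer cells, or a poorer Trizol recovery, would dim both bands together, which cancels in the ratio. Degradation matters more, because it tends to remove 28S first and could imitate the L36a result. However, immediate Trizol extraction inactivates RNases, and enough damage to shift the ratio substantially should show as smearing. It would also work against the expected S15a result.

We should also consider the stain. Ethidium binding depends on folding, which persists in a nondenaturing gel, so the two RNAs need not fluoresce equally per unit mass. That bias should be similar in mutants and siblings, and with unsaturated bands it divides out.

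We therefore expect the lines to fall on opposite sides of 1, with S15a above 1 through loss of 18S and L36a below 1 through loss of 28S. Surviving maternal ribosomes may soften both shifts, and their sizes need not be reciprocal.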